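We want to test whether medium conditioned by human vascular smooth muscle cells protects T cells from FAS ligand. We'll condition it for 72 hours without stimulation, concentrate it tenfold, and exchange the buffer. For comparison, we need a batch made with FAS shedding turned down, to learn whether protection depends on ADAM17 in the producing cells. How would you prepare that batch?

Your comparison depends on a preparation that is supposed to lack something. If the step meant to remove it falls short, you compare two nearly identical materials, and their equal effects suggest that the pathway is irrelevant.

Most people would make that batch with BB-94 or GM6001. In these cells, however, days of constitutive FAS shedding continue largely unchecked by either drug, even with high doses supplied afresh each day. The shedding nevertheless depends substantially on ADAM17, and the mismatch is unexplained. Your "depleted" medium would retain most of its soluble FAS, so equal protection could not exclude a role for ADAM17.

Make it from stable knockdown cells. Prepare separate batches with two independent lentiviral ADAM17 shRNAs, and a reference batch with a non-targeting shRNA. After selection, give the cells 48 hours to recover, then condition fresh, puromycin-free medium. Blot for ADAM17 when conditioning starts and stops, and normalize the batches to cell number.

To support the assignment to ADAM17, check in separate wells that overexpressing TIMP-3, but not TIMP-1 or TIMP-2, lowers FAS release. Monitor caspase-3 there, as TIMP-3 can kill the producers. Use the knockdown media for your T cells, once ELISA confirms that both contain less soluble FAS.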